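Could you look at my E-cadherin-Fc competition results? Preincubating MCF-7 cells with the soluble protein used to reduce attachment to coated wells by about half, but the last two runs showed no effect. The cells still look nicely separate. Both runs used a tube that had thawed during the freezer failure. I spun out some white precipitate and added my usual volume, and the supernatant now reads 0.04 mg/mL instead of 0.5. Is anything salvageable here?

That tube probably isn't worth saving, but your earlier results still stand. At 0.04 mg/mL, your usual volume delivered only 8% of the intended dose, which readily explains the lost inhibition. Record the last two runs as reagent failures.

1. Get a fresh vial or an aliquot that escaped the thaw. The precipitate is unlikely to refold usefully, and the supernatant would need concentrating more than twelvefold with no guarantee of activity.
2. Check whether your coating protein was in the same freezer. If untreated cells attached as well as usual, the coating was probably fine.
3. Repeat at your original concentration, with buffer and matched Fc controls. Keep 1 to 2 mM calcium present, since E-cadherin needs it to bind. A return to roughly 50% inhibition would settle the matter.
4. Freeze the replacement in single-use aliquots at −80°C, following the supplier's buffer advice, and remeasure the concentration whenever you spin anything out.

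If a replacement is weeks away and you have enough supernatant, concentrate it in a 30 kDa spin filter, remeasure and try a small pilot at the proper dose. One millilitre will give at most 80 µL at 0.5 mg/mL, and a reading of 0.04 is near the noise on a NanoDrop, so you may have even less.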